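A mass spectrometrist would assume that removing sodium from plasma must shrink the signals of sodium-bound amino acids. Yet for polar ones that leave the column after sodium, those signals can grow. Sodium probably hinders their conversion into detectable ions, and enough remains after cleanup to bind them.

A marine chemist might pool two seawater extracts to give a dye more detergent to detect. But negatively charged detergents from one extract hide positively charged ones from the other, probably by pairing with them. In both cases, the reading depends on what accompanies the target.

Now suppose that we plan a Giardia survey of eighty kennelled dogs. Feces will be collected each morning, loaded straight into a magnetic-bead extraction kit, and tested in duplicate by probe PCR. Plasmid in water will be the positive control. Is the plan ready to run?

Not until we know how a reaction proved in clean liquid copes with a crude sample, since accompanying substances can silence a real target. Fecal residues correspond to the sodium, and PCR to the dye test. Lightly infected dogs could be missed while the plasmid performs perfectly.

For dogs that is a suspicion, but direct bead extraction of cat feces can leave nearly every sample inhibited, and washing first recovers three to four cycles. So run a pilot that includes known positives. Shake 100 mg in 1 mL of 2:1 chloroform:methanol in a fume hood, spin, discard the liquids, and extract the dried solids beside an unwashed aliquot. Add equal control DNA to reactions containing each extract or water. Adopt the wash if the lag behind water shrinks and the positives amplify at least as early.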